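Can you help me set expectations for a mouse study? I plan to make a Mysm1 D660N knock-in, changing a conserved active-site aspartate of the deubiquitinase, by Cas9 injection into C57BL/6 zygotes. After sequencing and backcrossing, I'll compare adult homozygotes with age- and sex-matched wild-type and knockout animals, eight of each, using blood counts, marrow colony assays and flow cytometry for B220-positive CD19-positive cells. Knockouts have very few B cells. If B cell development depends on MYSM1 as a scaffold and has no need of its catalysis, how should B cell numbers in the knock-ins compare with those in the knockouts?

The knockout removes both the enzyme activity and the protein that partners assemble on. D660N is designed to remove only the activity, leaving the SANT and SWIRM domains and the rest of the protein available for binding. If B cell development needs only the scaffold, the knock-in retains what matters.

That prediction depends on the mutant protein being present, so it is worth considering whether the substitution could destabilize it. If MYSM1 were largely degraded, the knock-ins would resemble knockouts, and you could wrongly conclude that catalysis was required. However, aspartate to asparagine is about as conservative a change as you can make, preserving size and shape while removing a charge. In this metalloprotease family, the aspartate helps hold the catalytic zinc, and replacing it can abolish activity without unfolding the protein. The loss would also have to be severe, since one working Mysm1 copy supports broadly normal B cell development. A modest fall in abundance would not reproduce the knockout, and nothing you describe suggests a severe one. A routine MYSM1 blot when you characterize the line will document the level.

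The expected difference is large compared with ordinary variation between matched mice, so eight per group should resolve it comfortably. Compare absolute B220-positive CD19-positive counts, because percentages can shift when other marrow lineages change. Blood lymphocyte counts and B-lineage colonies should follow the same pattern, although other lineages could have their own requirement for catalysis.

Under your scaffold hypothesis, the homozygous knock-ins should have far more B cells than the knockouts, with numbers at or near those of wild-type mice.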